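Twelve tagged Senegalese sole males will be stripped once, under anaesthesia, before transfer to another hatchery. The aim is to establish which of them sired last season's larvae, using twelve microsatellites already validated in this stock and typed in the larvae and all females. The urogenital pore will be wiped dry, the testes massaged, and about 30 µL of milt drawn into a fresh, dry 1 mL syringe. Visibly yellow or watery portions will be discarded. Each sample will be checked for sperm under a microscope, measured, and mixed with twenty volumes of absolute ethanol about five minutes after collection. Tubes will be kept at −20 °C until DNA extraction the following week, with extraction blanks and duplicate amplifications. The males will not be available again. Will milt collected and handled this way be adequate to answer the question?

Senegalese sole give little milt, and it is often dilute, so quantity is my first concern. Even at a very poor ten million sperm per millilitre, 30 µL would contain 300,000 cells. With a little under a picogram of DNA in each, that is roughly 200 ng, enough for twelve microsatellites in duplicate after extraction losses. The microscope check will tell me that sperm are present while the male is still at hand. Each sperm carries only one allele per locus, but so many together will represent both of his alleles.

Urine is difficult to exclude when stripping this species, and either urine or seawater can activate sperm and exhaust their brief motility. That would matter greatly if I wanted to fertilise eggs, as would the wait and the ethanol. For genotyping I need only nuclear DNA in fragments a few hundred bases long, and that will survive activation and five minutes on the bench. Twenty volumes of absolute ethanol gives a final concentration of about 95%, which suppresses nucleases, and a week at −20 °C is undemanding storage.

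Could I end up typing the wrong animal? Stray blood or skin cells from the same male carry the same genotype. Wiping the pore and using a fresh syringe leave little opportunity for another fish's DNA to enter, and traces would be swamped by his sperm. Blanks will reveal laboratory contamination, while duplicate amplifications will expose sporadic allele dropout. The markers are already validated in this stock, and having the females' genotypes makes the paternal alleles in each larva much easier to identify.

Losing access to the males raises the cost of failure, but I see no likely route to it. A fin clip would supply the same genotype, and each tube of milt should already leave enough extract for repeats. I am confident that these samples will be adequate to assign the sires, and I would collect and preserve them as planned.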